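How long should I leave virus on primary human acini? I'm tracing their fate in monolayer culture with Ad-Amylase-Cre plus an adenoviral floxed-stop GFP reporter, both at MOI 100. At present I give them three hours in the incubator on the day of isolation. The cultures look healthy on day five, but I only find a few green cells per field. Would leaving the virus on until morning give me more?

Leave it until morning, but put the cells at 4°C. In the incubator, acini quickly become duct-like, so the promoter driving your Cre is switching off during those extra hours. Refrigeration keeps them acinar while adenovirus can still transduce them. Allow the full night, then wash, return them to 37°C and score about five days later. They won't glow while cold. Labelling can approach 30%, though the evidence is limited, so split one donor's cells between cold and warm overnight exposures to confirm the gain.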